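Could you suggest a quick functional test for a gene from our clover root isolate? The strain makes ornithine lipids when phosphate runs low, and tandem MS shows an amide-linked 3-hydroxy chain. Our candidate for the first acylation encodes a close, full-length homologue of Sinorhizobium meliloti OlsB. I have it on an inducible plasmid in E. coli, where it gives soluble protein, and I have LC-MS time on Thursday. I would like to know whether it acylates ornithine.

Induce the gene in living E. coli beside an empty-vector control, and extract the cellular lipids. Look for lyso-ornithine lipid, and any diacylated product, that the control lacks.

Whole cells can miss GH3-like adenylating enzymes, possibly because free fatty acid is scarce. Those candidates belong first in lysate with ATP, Mg²⁺, amino acid and detergent-dispersed fatty acids, both plain and hydroxylated. Yours is an OlsB homologue, however, and OlsB takes its chain from acyl-ACP, which growing cells supply continuously. The ordinary expression test is the right choice for Thursday.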